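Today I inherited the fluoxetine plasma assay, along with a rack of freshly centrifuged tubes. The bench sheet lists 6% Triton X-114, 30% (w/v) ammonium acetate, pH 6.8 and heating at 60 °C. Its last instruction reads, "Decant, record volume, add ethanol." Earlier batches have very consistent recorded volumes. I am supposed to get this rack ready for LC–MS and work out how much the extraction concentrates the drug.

Thirty percent salt makes me pause, because the surfactant may be sandwiched between aqueous layers. Decanting would leave the bottom one behind, adding salt and volume to my extract. Those consistent records could all share that error.

I'll count the layers first, since the arrangement varies with conditions. If there are three, I'll pour away the top, reach the bottom with a microsyringe and gently pull out the watery layer. Then I'll measure the surfactant alone, divide the plasma volume by that figure and correct for the ethanol I add afterwards.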